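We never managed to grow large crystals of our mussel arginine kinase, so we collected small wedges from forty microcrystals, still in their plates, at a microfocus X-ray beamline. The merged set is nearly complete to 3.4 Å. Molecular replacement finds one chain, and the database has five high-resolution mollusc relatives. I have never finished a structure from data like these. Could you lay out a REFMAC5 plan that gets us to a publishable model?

Once merged, your wedges pose an ordinary low-resolution refinement problem. Start by putting MAKE HYDROGEN NO in every script. It is tempting to let hydrogens ride, gaining steric information with no new parameters, but at your resolution the usual price is half a point of R free, occasionally well over one. Also let the program choose the X-ray weight. Forcing it low feels safe but commonly costs a few tenths of a point.

1. Screen the relatives for 75% or better identity and coverage, favouring identity above 85%. Order them by summed global and local r.m.s.d. from your model, smallest first.
2. Make ProSMART restraints and refine for 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Leave jelly-body off while the model is drawn towards the reference.
3. Take those coordinates into a fresh 20-cycle run, removing the external restraints and setting jelly-body sigma to 0.01. Your own data can now reshape the model, which tends to work better than imposing both kinds at once.
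4. Do this for the nearest one, two and three relatives, the farthest one, two and three, and the whole set. A dissimilar conformation can rescue a poor start. Add a run with backbone hydrogen-bond restraints and another with only jelly-body.
5. Score each result as Q = R free + c × (highest MolProbity percentile − its percentile), and keep the lowest. Obtain c by dividing the spread in R free by the spread in percentiles, using zero if they all tie.

Hope for a gain of 2–3 points, remembering that picking a winner flatters R free a little. Look for improved Ramachandran figures, and rebuild where difference density demands it. If you get stuck, retry molecular replacement with another conformation.

The hydrogen advice rests on one older REFMAC5 release and concerns only R free. If clashes trouble you, duplicate your best protocol with hydrogens and compare.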